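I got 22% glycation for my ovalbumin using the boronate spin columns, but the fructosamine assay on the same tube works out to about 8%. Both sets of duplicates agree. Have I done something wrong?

Probably not. The two assays measure different things, so 22% and 8% can come from the same tube. Boronate gives the fraction of protein retained for any reason, while fructosamine measures ketoamine reducing activity against a calibrator. These are the likeliest reasons for the gap, in order.

1. The percentages may not be comparable. Check whether your 8% means sugar per protein molecule or per lysine. Ovalbumin has 20 lysines, so that matters greatly. Color yield also differs between calibrators such as deoxymorpholinofructose and glycated protein, so the result is best reported as calibrator equivalents per mg.

2. The column may be retaining unglycated ovalbumin. Its natural glycan can bind boronate, and some protein sticks nonspecifically or remains after a short wash. Wash until no more protein emerges, and check the binding buffer: the customary 250 mM ammonium acetate and added magnesium may make an acidic protein like ovalbumin stick more. This depends on the protein, so compare your buffer with 100 mM ammonium acetate alone at pH 8.6. Keep the change if background falls, duplicates still agree and little fructosamine escapes in the flow-through. Separately, try 10 to 50 mM Tris in the binding buffer to suppress weak binding.

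3. A blank may be off. Elution buffer can bias the protein assay, so blank each fraction against its own buffer and check that the fractions add up to the load. Also check that your fructosamine reading is comfortably within the standard curve.

The quickest test is to run your starting ovalbumin and your sample through both assays, desalted and at the same concentration. If the starting material shows substantial binding but little fructosamine, column background is the likely explanation. If it is low in both, look at the calibration and conversion. Commercial ovalbumin often carries some glycation already, so don't expect zero. If your sample is itself untreated, make the control by reducing a portion with sodium borohydride for the fructosamine blank, and load another portion in sorbitol to reveal nonspecific sticking.

For comparing samples, pick one assay and report the change from your control. If you need an absolute figure, use intact mass spectrometry after denaturation and PNGase F treatment, since glycan hexoses and glucose adducts both add 162 Da.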